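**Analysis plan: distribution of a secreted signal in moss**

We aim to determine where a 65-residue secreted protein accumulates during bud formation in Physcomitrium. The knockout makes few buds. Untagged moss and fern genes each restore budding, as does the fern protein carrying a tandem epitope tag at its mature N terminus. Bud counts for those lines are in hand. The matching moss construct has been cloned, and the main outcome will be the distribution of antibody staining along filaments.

The usual analysis would accept the moss fusion once it appeared outside the cell, relying on the fern fusion as validation. However, identical tagging can preserve one ortholog's activity and abolish the other's without disturbing delivery. We will therefore admit constructs to the imaging analysis only after they restore budding.

We will pilot the existing construct, a single-epitope version and a C-terminal version, while maintaining the tagged fern lines. Lines per construct will equal ln(0.05)/ln(1 − p), rounded up, with p taken from the proportion of untagged lines that rescue. This gives an equally active fusion a 95% chance of yielding a rescuer.

Buds per colony will be compared with wild-type, knockout and untagged complemented controls, and partial rescue will be reported as such. A design will be retired when several lines secrete intact protein without rescue.

Because no reliable failure rate exists, we allow for losing every moss fusion. In that event, the fern fusion becomes the declared surrogate. Either way, we will check the compartment by immunoblotting wild-type fractions for the untagged moss protein, with fraction markers and a cytosolic leakage control.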